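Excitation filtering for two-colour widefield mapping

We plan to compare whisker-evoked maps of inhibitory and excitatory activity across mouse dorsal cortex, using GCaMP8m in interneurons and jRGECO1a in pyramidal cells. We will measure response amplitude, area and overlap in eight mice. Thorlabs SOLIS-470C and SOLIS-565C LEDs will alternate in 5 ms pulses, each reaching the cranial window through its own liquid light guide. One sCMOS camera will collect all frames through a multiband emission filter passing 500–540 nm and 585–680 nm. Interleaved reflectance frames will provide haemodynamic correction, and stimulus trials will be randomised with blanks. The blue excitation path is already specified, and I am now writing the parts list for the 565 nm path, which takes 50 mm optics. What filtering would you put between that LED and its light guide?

The 565 nm label hides a very broad spectrum. This LED is phosphor converted, with an output roughly 100 nm wide and tails that reach well into both of your emission windows. Unfiltered, that light would scatter off the cortex and pass straight to the camera, where I would expect it to swamp the jRGECO1a fluorescence.

Alternating the LEDs does not help, because the leak occurs during the very frame in which you measure red fluorescence. Subtracting blanks does not solve it either, since reflected light changes with the evoked blood volume response. Your reflectance correction might remove some of that variation, but the added baseline would still shrink ΔF/F and could distort the area and overlap of thresholded maps.

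The tempting fix is a shortpass near 575 nm to remove the red tail. However, your single camera also sees 500 to 540 nm in every frame, and the LED emits plenty there. Its shorter wavelengths would also excite GCaMP, putting interneuron signal into the pyramidal map. A typical red indicator exciter, about 40 nm wide, is closer, but leaves almost no margin within your 45 nm gap.

That margin matters because a large LED cannot be perfectly collimated, and interference filters shift towards the blue for oblique rays, by several nanometres at 15 degrees. A narrower band discards much of the LED's power, but what remains lies near the jRGECO1a excitation peak, so I would expect enough light for 5 ms pulses.

I would order a 50 mm hard-coated bandpass centred near 563 nm and about 20 nm wide, rated for the LED's power. Specify OD 6 blocking across both 500 to 540 nm and 585 to 680 nm, with blocking extending down through the blue to catch residual pump light. Mount it in the collimated beam, before the lens that focuses into the guide. I am very confident that you need blocking on both sides, while the exact width is more flexible. Before the first mouse, image a nonfluorescent scattering target at working power and confirm that the counts above dark are negligible beside your expected fluorescence.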